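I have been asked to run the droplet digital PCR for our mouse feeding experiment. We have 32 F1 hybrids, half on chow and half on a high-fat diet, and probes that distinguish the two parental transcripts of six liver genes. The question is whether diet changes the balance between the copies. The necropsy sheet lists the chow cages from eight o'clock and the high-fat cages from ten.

That sheet needs rewriting. Both copies sit in one nucleus, but if one promoter follows the circadian clock more strongly, their balance moves between eight and ten regardless of diet. Droplets would measure that shift faithfully, and no regression could reliably untangle it from feeding.

I will take the mice in pairs, one per diet, tossing a coin for which goes first and noting the times. Then I will fit log2(copy A/copy B) = diet + a smooth curve of order. Whether these six genes drift is unknown, so I will report both terms.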